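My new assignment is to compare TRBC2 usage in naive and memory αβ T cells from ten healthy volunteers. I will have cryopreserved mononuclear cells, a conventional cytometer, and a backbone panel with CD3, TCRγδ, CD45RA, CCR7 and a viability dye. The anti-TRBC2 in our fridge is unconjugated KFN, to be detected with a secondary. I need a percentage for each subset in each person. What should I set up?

Before anything else, I need to co-stain several healthy donors for TRBC1 and TRBC2 and see whether almost every live, single CD3+TRγδ-negative cell lands in one of two distinct clusters. I'll use JOVI.1 for TRBC1, checking that the backbone doesn't dim it and that no secondary picks up the wrong antibody.

Simply reading the KFN gate could leave me far too low. In indirect stains, JX1.1 finds close to two-thirds, SAM.2 fewer, and KFN fewer still. That order comes from limited evidence and results differ by lab, so my own plots must decide.

A pile of double negatives next to well-resolved TRBC1 would point to missed TRBC2+ cells. I can't normalize those away, because a ratio of single positives still lacks them. I could fall back on TRBC1-negative cells, marked as inferred, but only because these donors are healthy and only with two clean peaks.

I'll request JX1.1, run it beside KFN, and use the better validated stain, reporting TRBC2+ cells out of all αβ T cells in each subset.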